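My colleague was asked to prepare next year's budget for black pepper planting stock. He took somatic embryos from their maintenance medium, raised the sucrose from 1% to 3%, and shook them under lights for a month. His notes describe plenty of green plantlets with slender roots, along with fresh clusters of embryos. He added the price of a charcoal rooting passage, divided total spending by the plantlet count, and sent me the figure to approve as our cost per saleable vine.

Slender roots beside still-multiplying embryos point to the sucrose he carried into conversion. In black pepper, that sugar produces plantlets that count well and establish badly. We should expect roughly half to die in hardening, charcoal passage included, so the true cost per vine could be about double his figure.

I would fix the medium before revising the price. He should keep 1% sucrose for multiplication but convert in hormone-free liquid Schenk and Hildebrandt medium containing only glucose as its sugar, at 30 g/L. With a medium change at 15 days, plantlets should have thick, branching taproots by about 30 days. These can go directly into pots, where nearly all should survive controlled hardening. Only the stragglers would need charcoal medium.

The supporting evidence is narrow, and our greenhouse may do worse. I would ask for a minimum of three flasks on each sugar, graded for root thickness, branching and glassiness and then hardened here. The budget should use cost per vine = total cost through hardening ÷ (starting embryos × conversion fraction × survival fraction).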